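A strong Gag protein band can come from a culture pellet even when the cells make no recognisable virus-like particles. The protein probably leaves on membrane fragments, which sediment too, and so a defective mutant passes as competent.

My other reading concerns Sirt4, whose peptide conversion is inferred from cofactor breakdown. One peptide also stimulates breakdown without being converted, making the enzyme look too productive. Both assays have two routes to the signal and acknowledge only one.

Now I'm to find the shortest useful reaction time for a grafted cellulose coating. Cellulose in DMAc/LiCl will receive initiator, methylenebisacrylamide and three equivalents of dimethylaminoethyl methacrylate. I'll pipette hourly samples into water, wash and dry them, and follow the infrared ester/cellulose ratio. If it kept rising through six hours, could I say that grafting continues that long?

My second route is monomer crosslinking into separate microgel. Like wasted cofactor, it registers without the intended substrate being changed, and like stray Gag, it is collected with the product. No wash dissolves it. A rising curve could therefore persuade me to spend hours making mostly gel.

In this system, microgel can account for nine-tenths or more of apparent grafting. Imaging would reveal it, as imaging exposes the Gag problem, but at roughly 30 µm I can also remove it, provided that I act before adding water. Each sample will be diluted fivefold in DMAc/LiCl, promptly spun for 10 minutes at 1,450 × g, and filtered through a 10–16 µm frit. I'll precipitate and wash the filtrates, then choose the reaction time from their 1724/897 cm⁻¹ ratios.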